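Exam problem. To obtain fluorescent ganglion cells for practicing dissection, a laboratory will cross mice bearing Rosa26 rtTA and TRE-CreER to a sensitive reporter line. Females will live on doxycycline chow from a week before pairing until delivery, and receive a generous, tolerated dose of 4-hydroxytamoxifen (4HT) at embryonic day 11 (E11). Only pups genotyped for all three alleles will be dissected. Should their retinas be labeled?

Model answer. Inheriting an incomplete set of alleles is the familiar cause of blanks, and genotyping removes it.

The design also asks an inducible promoter to work well into development, when it might have stopped responding. That loss, probably epigenetic, follows an early spell without induction. In this strain, withholding doxycycline beyond about E5 gives few or no labeled ganglion cells, and larger 4HT doses don't restore them. Sparse, timed labeling therefore calls for a start at E2–E4.

These mothers, however, are already eating doxycycline at conception, so their embryos never go without it. This is the regimen used as a positive control. Expect labeled retinas, with some recombination possibly occurring independently of 4HT. Dissection practice doesn't depend on when a cell was marked, so the laboratory should keep the diet and inject at E11 as planned.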